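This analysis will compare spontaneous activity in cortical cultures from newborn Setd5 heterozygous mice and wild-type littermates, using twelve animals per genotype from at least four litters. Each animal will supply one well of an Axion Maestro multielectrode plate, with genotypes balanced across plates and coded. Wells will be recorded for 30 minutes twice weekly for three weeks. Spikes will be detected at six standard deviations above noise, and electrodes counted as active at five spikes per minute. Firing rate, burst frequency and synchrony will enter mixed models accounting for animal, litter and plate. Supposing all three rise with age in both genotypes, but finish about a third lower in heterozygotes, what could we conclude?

Each electrode detects brief extracellular voltage changes from nearby neurons. As cultures mature and form synapses, scattered spikes develop into bursts coordinated across electrodes, so firing rate, burst frequency and synchrony together track the emergence of a functioning network.

Could electrical noise be supplying the counts? Random noise very rarely crosses six standard deviations, and should fall well short of five events per minute. Interference can produce larger, simultaneous events, but to explain this result it would have to grow with culture age and favour wild-type wells. Both genotypes share plates and recording sessions, and the samples are coded, so there is no plausible route for that. Any modest background common to both would tend to dilute the proportional difference in firing.

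Provided the genotype effects have confidence intervals excluding zero in the mixed models, we will conclude that losing one Setd5 copy reduces spontaneous firing, bursting and synchrony in these cortical cultures by about a third at the final age tested. With one well per animal, the twelve wells per genotype are biological replicates, and the models account for shared litters and plates. We will report each effect with its interval and use the genotype-by-age term to assess whether the trajectories diverge. The rise in both groups will indicate that heterozygous networks do mature, but are less active and less coordinated than those of their littermates at three weeks.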